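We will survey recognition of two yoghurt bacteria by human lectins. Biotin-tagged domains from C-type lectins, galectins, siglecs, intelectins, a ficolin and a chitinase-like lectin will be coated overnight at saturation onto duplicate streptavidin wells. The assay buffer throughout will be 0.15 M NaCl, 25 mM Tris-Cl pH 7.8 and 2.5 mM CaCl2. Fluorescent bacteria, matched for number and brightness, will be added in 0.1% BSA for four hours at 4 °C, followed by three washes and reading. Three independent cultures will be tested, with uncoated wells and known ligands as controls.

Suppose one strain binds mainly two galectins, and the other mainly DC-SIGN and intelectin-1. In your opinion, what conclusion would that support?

I first wonder whether the shared buffer favours some lectins. DC-SIGN and intelectin-1 need calcium, whereas galectins do not. But 2.5 mM is close to extracellular levels, at which galectins work normally. Both strains also meet the same buffer, so calcium would have to reverse their preferences to create this pattern, which is implausible.

Could one strain simply be stickier or settle faster? That should raise its signal broadly, including in uncoated wells. It would hardly give reciprocal preferences with bacteria matched for number and brightness, and each preferred lectin is evidently active because it captures one strain.

I would conclude that the strains expose different surface glycans and are recognised by different sets of human lectins. Galectin binding points to accessible β-galactosides, such as lactose-like units, on the first. On the second, DC-SIGN suggests mannose, fucose or suitably presented glucose or GlcNAc, while intelectin-1 suggests terminal exocyclic 1,2-diols, as in galactofuranose or glycerol phosphate. These structural assignments are inferences, and inhibition by lactose for the galectins and by EDTA for the other two would confirm conventional binding. The result supports distinct recognition of these two strains in vitro, without yet identifying the polymers involved or showing different immune responses.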